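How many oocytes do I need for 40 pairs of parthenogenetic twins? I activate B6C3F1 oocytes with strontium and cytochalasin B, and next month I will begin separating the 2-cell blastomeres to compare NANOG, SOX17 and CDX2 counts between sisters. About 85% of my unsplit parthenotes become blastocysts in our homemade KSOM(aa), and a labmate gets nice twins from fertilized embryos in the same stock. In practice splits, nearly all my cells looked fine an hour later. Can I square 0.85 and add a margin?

Split parthenotes can develop very poorly in KSOM(aa) that suits both unsplit parthenotes and fertilized twins. Neither your 85% nor your labmate's success predicts your yield, and squaring could leave you far short. Looking healthy after separation is no reassurance, because the trouble comes later.

Buy SAGE 1-Step and one other single-step human IVF medium, such as CSC or GM501. There is no established winner. Give each roughly 25 split parthenotes from the same activations, with unsplit controls alongside. Separate within five hours of cleavage, and grow each cell in 75 µL in a round-bottomed 96-well plate for 72 hours at 37°C and 6% CO₂ in air, without oil or feeding.

Then collect 40/(a × s × q × r) oocytes, where a is your diploid 2-cell rate, s is pair survival, q is the fraction of pairs making two blastocysts, and r is pair recovery through imaging. Use a lower confidence bound for q.

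The warning rests on one lab's homemade medium at atmospheric oxygen, so add a KSOM(aa) arm if you want to check yours.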